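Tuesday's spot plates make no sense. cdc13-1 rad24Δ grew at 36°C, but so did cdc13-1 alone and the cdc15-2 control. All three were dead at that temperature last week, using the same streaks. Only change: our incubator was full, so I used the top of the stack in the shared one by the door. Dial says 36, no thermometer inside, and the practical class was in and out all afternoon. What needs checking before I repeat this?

Most likely the plates never reached 36°C. Growth of cdc15-2 points that way, because it arrests independently of telomere damage, and three strains are unlikely to revert together. Treat Tuesday's plates as uninterpretable.

Before repeating, check these in order:

1. Measure the temperature where the plates sat, using a reliable thermometer in a small flask of water left overnight. A low reading with the door shut means the dial or that position is off.
2. Follow it through a busy afternoon with a logger or min/max probe. Dips would implicate the door, although a few hours of cooling should give only microcolonies, so full spots suggest it runs cool throughout.
3. Confirm that your own incubator still reads 36°C, and reserve a shelf.

For the repeat, spot the same dilutions onto prewarmed plates, include a wild type, and put sets in both incubators plus one at 23°C. Keep stacks to two or three plates, away from the door, and score after two to three days. Growth only in the shared incubator settles it. If the mutants also grow in yours at a verified 36°C, suspect a mix-up or contamination and restreak from the freezer.

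If you are looking for rad24Δ suppression, add plates at about 26, 28 and 30°C, since the rescue is partial and 36°C is too hot to show it.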